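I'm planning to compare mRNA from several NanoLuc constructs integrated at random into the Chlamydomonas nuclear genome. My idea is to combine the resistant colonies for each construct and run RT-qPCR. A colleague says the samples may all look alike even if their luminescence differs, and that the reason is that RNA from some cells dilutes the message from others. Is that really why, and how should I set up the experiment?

Dilution by non-expressing clones is a possible explanation, but it has not been proved. Partial transcripts or leftover genomic DNA might be responsible instead. The observation itself, which comes from just one study, is that RT-qPCR on pools with few expressers can miss differences that are obvious by luciferase. Pooling the most active clones brings out the mRNA differences, so you can proceed without knowing the cause.

Labs get very different proportions of expressers, from below 5% to around 80%. Measure yours by comparing 96 random clones per construct with the untransformed parent. If every construct gives a majority, try your combined colonies, and enrich if luminescence differs while mRNA looks level. If a construct gives no positives, screen more and reconsider its reporter fusion. If any gives only a minority, enrich them all as follows.

1. Pick about 160 random colonies per construct, keeping the numbers equal, and grow each for three days in 200 µL TAP.
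2. Mix 50 µL culture with 50 µL Nano-Glo reagent and read luminescence. Subtract the parental reading, then divide by chlorophyll fluorescence (excitation 440 nm, emission 680 nm).
3. Expand the best five per construct and assay them again, since expression can be lost. If positives are scarce, enlarge every screen equally.
4. Combine equal cell numbers of the five, and make DNase-treated RNA from about 3 × 10^7 cells.
5. Run RT-qPCR, accepting only transgene signal well clear of the parental and no-reverse-transcriptase controls.
6. Take ΔCq as transgene Cq minus GBLP Cq, and subtract the control construct's ΔCq to obtain ΔΔCq. The fold change is 2^(−ΔΔCq).

If you also want a population comparison, read luciferase in unscreened pools of more than 1,000 colonies. Describe your enriched mRNA result as applying to the highest expressers, and state separately what proportion of clones expressed each construct.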